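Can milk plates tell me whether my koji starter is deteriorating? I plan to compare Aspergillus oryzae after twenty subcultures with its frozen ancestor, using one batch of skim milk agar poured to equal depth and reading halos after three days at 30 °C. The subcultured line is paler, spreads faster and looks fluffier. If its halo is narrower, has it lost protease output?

Most people would first blame plate variation, but a single batch at a single depth deals with that. The difficulty is that your readout is a gap between two advancing fronts. Such a gap shrinks either when the leader slows or when the follower speeds up, and its width can't tell you which.

Here digestion leads and mycelium follows, covering agar that has already cleared. Your faster line could secrete as much as ever and still show less halo, so you might throw out a sound starter.

A. oryzae can overgrow its halo entirely, and an earlier reading may catch too little enzyme to measure. Fortunately, refrigeration stops this fungus while its secreted protease keeps working slowly. Spot about 1,000 conidia of each line on replicate plates, grow for three days at 30 °C, and mark the edges. Hold them at 4 °C for seven days, protected from drying. Then record colony diameter, clearing diameter and half their difference. If the subcultured line still falls short, confirm the loss by assaying culture supernatants.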